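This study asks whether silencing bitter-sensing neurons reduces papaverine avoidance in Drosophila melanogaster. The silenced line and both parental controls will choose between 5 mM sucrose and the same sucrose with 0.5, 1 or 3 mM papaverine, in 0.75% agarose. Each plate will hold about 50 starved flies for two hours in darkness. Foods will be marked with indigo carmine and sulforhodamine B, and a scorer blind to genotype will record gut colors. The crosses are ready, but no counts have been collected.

**Dye assignment.** For every genotype and dose, papaverine food will contain sulforhodamine B at 0.5 mg/mL, and plain sucrose will contain indigo carmine at 0.25 mg/mL. Food positions will alternate, but dyes will not be swapped.

**Rationale.** Counterbalancing assumes that both dyes remain detectable in both foods, whereas papaverine reduces the visibility of indigo carmine with time. Blue papaverine food could make its consumers appear unfed and make mixed feeders appear purely red. This would inflate avoidance and depress participation, and a balanced swap would retain half the error. A silenced line that readily eats papaverine could then seem to avoid it, or have its plates wrongly excluded.

**Controls.** Each genotype will also choose between red and blue plain sucrose on separate plates, to measure dye preference. Because the fading has been described only qualitatively, we will inspect each dye in fly-free food with and without 3 mM papaverine, when fresh and after the entire storage and feeding period. We will also offer each dyed food alone and dissect the guts. Weak gut color will be judged against the fly-free samples, as it may reflect low intake.

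**Outcomes.** Participation is the number of colored flies divided by all flies, and it will be reported for every plate. For plates reaching 50%, the preference index will be (red − blue)/(red + blue + purple). Values below zero indicate avoidance.

**Comparisons.** With the plate as the replicate, we will compare the silenced line against each parental control at each dose. Dye-only indices will be shown beside these results.

**Deviations.** Any plate accidentally prepared with blue papaverine food will be excluded from both outcomes and repeated. No correction factor exists, and reassigning uncolored flies would not recover mixed feeders scored as red.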